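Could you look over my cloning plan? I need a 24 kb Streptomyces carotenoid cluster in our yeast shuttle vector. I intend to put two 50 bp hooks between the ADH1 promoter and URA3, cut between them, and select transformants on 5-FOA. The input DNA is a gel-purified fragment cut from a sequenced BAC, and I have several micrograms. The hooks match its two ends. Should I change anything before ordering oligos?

Go ahead and order them. Short hooks become a concern when yeast must retrieve a rare fragment from a whole genomic digest, where they can produce no clones. For that job, it is worth placing arms of about 1 kb on either side of the complete promoter-URA3 cassette and cutting between promoter and gene.

Your input, however, is a purified BAC fragment. Nearly every donor molecule is the target, and the matching sequences are at its tips. This is routine yeast assembly, for which 50 bp is normally ample.

Check that the hooks are unique and correctly oriented, and that hooks plus cut site stay within about 130 bp. Make sure the fragment includes the promoters of the outermost genes. Linearize completely, transform vector and fragment together, and select for the backbone marker on 1 mg/ml 5-FOA. Plate a vector-only control to see the background. Finally, test a handful of colonies by PCR across both junctions and at a central gene, and compare a recovered plasmid's digest with the predicted pattern.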